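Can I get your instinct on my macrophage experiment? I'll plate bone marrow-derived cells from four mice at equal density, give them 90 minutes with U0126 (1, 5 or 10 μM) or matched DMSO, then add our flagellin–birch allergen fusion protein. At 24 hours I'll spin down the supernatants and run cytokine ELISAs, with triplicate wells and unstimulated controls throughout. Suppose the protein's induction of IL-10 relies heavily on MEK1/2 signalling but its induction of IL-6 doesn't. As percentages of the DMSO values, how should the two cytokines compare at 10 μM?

Each ELISA value reflects the number of secreting cells, their output over 24 hours, and whatever cytokine is consumed or lost before measurement. At the first step, U0126 could kill macrophages and lower both cytokines regardless of pathway. To erase the contrast, however, it would have to remove most cells early, before much IL-6 had accumulated. A concentration of 10 μM is ordinarily tolerated by differentiated macrophages for a day, and the solvent is matched. A loss of roughly 10–20% would only lower both readings modestly. Preserved IL-6 in the same supernatant would itself argue against death as the explanation for a large fall in IL-10.

At the production step, 90 minutes is ample for the inhibitor to enter, and 10 μM should strongly suppress ERK activation if it remains in the wells. Under the stated assumption, IL-10 synthesis falls while IL-6 induction proceeds. Secreted IL-10 also acts back on the macrophages to restrain IL-6, so removing it may raise IL-6 somewhat. That would widen the separation between the two cytokines.

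After secretion, some cytokine is taken up or degraded, but there is little reason for those losses to differ enough between treatments to hide a several-fold change. Spinning removes cells and debris while leaving both soluble proteins behind in the supernatant. Expressing each against its own DMSO value then cancels proportional handling losses and differences in ELISA sensitivity, provided the samples are diluted into range.

At 10 μM, IL-10 should therefore be much lower than IL-6 as a percentage of the stimulated DMSO control. Rough expectations are 10–30% for IL-10, with a graded decline across the three doses, and around 100% or somewhat higher for IL-6.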